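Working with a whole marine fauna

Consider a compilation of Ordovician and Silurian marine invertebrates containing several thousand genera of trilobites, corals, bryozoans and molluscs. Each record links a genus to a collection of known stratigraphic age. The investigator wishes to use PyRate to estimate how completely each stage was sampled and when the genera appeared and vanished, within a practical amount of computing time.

Every genus in such a dataset adds two unknowns, its origination and extinction times, and thousands of these make Metropolis-Hastings sampling very slow. Gibbs sampling makes the task feasible, but it can mix poorly when Gamma-distributed preservation heterogeneity (-mG) is added. The symptom is a set of replicates that each appear stationary yet give sharply different preservation rates. Diagnostics from a single chain cannot exclude this, since they say nothing about regions the chain never reached.

The working rule is therefore to run Gibbs sampling without -mG, under which condition the two samplers give virtually the same estimates. Prepare ten age-randomised replicates, begin with 10 million iterations and 10% burn-in, and continue until every effective sample size exceeds 200. Superimpose the preservation estimates for each bin, and resolve any large discrepancy before pooling. Confirm sampler agreement on a smaller dataset.

The simpler model ignores differences in preservation among lineages, and this should be stated. Where those differences bear on the question, examine smaller clades using -mG with Metropolis-Hastings.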